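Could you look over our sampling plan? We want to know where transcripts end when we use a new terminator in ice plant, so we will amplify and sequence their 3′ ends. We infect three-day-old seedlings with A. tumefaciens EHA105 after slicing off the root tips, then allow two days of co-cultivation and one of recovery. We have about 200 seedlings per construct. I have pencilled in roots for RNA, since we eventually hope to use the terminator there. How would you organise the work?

Make your RNA from cotyledons. They are the main site of EHA105 expression in young ice plant, whereas roots lack detectable GUS activity. Slicing off the tip boosts transformation, so continue doing it, but do not let the wound guide your sampling. A failed root amplification would tell you little about the terminator.

First, infect companion seedlings with intron-containing GUS under your promoter and stain them whole. Bacteria cannot splice it, so colour reveals plant expression. This matters because the distribution is only sparsely documented, and PCR could detect root transcripts that staining misses.

Next, divide your desired sample mass by the weight of a cotyledon pair to get the pool size, keeping under column capacity. After recovery, remove, blot and promptly freeze the cotyledons. Include a plant reference, a no-RT reaction and a plasmid control with internal transgene primers.

For the later root question, try A. rhizogenes A4 or A8196 and sample one to two days after co-cultivation, as expression largely fades within a week. Support for that route is weaker, so verify it with the intron reporter too.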